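A reagent that never arrives gives the same answer as one that finds nothing to act on. Feed a lipid-deficient worm a free fatty acid, and its development may stay arrested, although the methyl ester helps at the same dose. The ester possibly crosses membranes better, so a relevant lipid can look irrelevant.

Or try cutting DNA inside thick sections of fixed tissue. A small nuclease succeeds where the larger enzyme MboI does poorly, possibly because it diffuses less readily. The cutting sites are all there. Both failures may tell us only about the journey.

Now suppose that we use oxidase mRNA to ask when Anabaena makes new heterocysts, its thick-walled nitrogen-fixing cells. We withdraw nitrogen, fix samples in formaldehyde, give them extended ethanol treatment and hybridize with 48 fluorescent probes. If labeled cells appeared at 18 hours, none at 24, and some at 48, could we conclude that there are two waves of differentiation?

Notice that the covering around our target changes during the experiment. Whenever entry varies, the least permeable samples look poorest. Our probes are the travelers, like the acid and the enzyme, and the heterocyst envelope is what they must cross. We could undercount expressing cells at 24 hours, then mistake their return for a new generation.

Neither comparison predicts a return. You have to know that in ethanol-treated Anabaena, detectability need not fall steadily with age. Heterocysts label until about 20 hours, go blank at 24, and label again as mature cells at 48, probably because the new envelope seals and later loosens.

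So two waves would not follow. Keep sampling past the blank, and test access there with a ribosomal RNA probe. Then stage the late positives independently: young proheterocysts have reduced pigment fluorescence, while mature cells also show thick envelopes in brightfield. Report the fraction labeled in each class before calling any of them new.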